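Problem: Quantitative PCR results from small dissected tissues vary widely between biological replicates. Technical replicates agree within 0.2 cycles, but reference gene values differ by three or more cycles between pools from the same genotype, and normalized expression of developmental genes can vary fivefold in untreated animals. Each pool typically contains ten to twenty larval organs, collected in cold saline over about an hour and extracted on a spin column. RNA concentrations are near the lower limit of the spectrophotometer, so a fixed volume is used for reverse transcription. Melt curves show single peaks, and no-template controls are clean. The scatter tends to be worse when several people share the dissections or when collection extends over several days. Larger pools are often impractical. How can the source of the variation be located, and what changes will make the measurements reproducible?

The likeliest source of the fivefold scatter is developmental staging, with uneven RNA recovery explaining the reference shifts. Ecdysone-responsive genes can change that much within hours, and normalization should largely cancel simple input differences. Degradation during collection and an unstable reference gene come next. The qPCR itself is performing well.

To locate the problem, have each dissector collect three pools from one tightly staged cohort, and split one common lysate across three extractions. Scatter among the splits implicates extraction or reverse transcription, while differences between people implicate handling or attached tissue. If both are tight, staging or collection day is responsible. An exogenous RNA spike added at lysis separates downstream losses from low starting material.

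Use two to four hour egg collections at fixed density, resynchronize at the last larval molt, and dissect at the same time of day. Transfer each organ into lysis buffer within a few minutes, keep organ numbers equal, and balance genotypes across people and days.

Extract on a low-input column with DNase, elute in about 14 µL, and quantify by fluorescence so that equal RNA amounts enter reverse transcription. Normalize to the geometric mean of two or three validated references. If scatter persists, measure a stage marker such as Sgs3 in the carcasses, for Drosophila, and run a short time course with five or six small pools per point.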